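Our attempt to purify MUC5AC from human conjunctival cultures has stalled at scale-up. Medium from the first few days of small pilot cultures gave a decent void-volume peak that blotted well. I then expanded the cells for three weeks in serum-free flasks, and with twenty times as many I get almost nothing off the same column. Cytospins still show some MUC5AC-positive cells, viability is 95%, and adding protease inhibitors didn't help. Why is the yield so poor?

Most likely the cultures stopped making MUC5AC during expansion. Your pilots probably released mucin that goblet cells had made in the donor, whereas serum-free growth on plastic favours undifferentiated cells. MUC5AC mRNA and full-size protein can all but disappear within two weeks while cells still stain, possibly from leftover stores or fragments, so your cytospins don't show continuing production.

Less likely, the mucin is staying on the cell layer or being lost as you process the larger volume, especially on filters and concentrators. To distinguish these, compare your cells with fresh donor epithelium by MUC5AC RT-qPCR and a blot of reduced lysates on a 3 to 8% Tris-acetate gel. Judge the smear around 500 kDa and above, since smaller bands can outlast it. Also dot blot a surface wash, raw medium, any clarification pellet and the column load, alongside pilot material, correcting for volume and cell number. Loss of transcript and smear, with reference genes still amplifying, means poor production. A strong smear or wash suggests retention, and signal that disappears along the way locates a handling loss.

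For poor production, try growing early-passage cells to confluence on collagen-coated inserts, then switch to DMEM/F12 with serum for one to two weeks, comparing airlift with and without 10 ng/mL IL-13. Collect serum-free, and scale up only once output per cell improves and mRNA, full-size protein and stored and secreted mucin hold up over a further week. For retention, try 100 µM UTP and pool the surface washes. For handling losses, skip filtration and solubilize in 4 M guanidinium chloride, provided denatured mucin is acceptable.

If yields stay low, pool early medium from fresh cultures or extract tissue directly. If it needn't be conjunctival MUC5AC, HT29-MTX cells are a much easier source.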